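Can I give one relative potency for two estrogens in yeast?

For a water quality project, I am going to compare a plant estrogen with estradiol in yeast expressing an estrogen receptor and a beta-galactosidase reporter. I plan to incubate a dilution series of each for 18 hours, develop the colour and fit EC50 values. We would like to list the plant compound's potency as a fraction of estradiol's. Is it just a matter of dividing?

Dividing gives you the relative potency at 18 hours. Beta-galactosidase accumulates, and your fraction may differ at another time. Among STING agonists in THP-1 interferon reporter cells, for example, diABZI-3's edge over SR-717 increases about 70-fold between hours 8 and 24, likely owing partly to slower activation. That size is specific to those compounds and cells.

Set up an early plate, say at 8 hours, alongside your 18-hour plate. Use a series broad enough for the midpoint to move 100-fold, and check that all curves flatten at both ends. Repeat on three separate days with fresh cultures. Work out R = EC50(estradiol) / EC50(plant compound) at each time, and test whether log R differs between times across the repeats.

If it does, list both fractions with their incubation times and add a later plate to see whether the value stabilises. Then compare how quickly an upstream response appears at each compound's EC80, noting which incubation defined it. If the fractions agree within error, list one value and state that it covers 8 to 18 hours.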